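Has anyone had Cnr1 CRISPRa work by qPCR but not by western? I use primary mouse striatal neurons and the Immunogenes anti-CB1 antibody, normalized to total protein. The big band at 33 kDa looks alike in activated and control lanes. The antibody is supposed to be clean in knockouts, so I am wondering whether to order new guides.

Look near 45 kDa before ordering anything. That faint band typically gains about two- to fivefold after activation, whereas the big ~33 kDa one stays flat. Being clean in knockouts doesn't mean that every band reports upregulation, and a combined measurement can hide it too.

Requantify the bands individually, each within its linear range: divide by total protein, then by that band's average in controls. Treat ~45 kDa as primary and show both. Reports differ among labs, so verify this with fresh cultures and a second antibody.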